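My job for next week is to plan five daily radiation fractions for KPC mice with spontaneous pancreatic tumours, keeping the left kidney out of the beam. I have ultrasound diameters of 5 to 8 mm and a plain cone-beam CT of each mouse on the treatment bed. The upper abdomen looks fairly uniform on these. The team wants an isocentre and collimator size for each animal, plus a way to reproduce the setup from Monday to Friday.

Most people would reach first for intravenous iohexol, but it clears in minutes and leaves these tumours unenhanced. It would be easy to blame the stroma and abandon intravenous contrast altogether. Yet poor early delivery still allows slow uptake, and the liver agent Fenestra LC makes KPC tumours patchily bright after a day.

So I will inject it intravenously on Sunday at the supplier's dose and take Monday's planning scan 24 hours later. I expect a mass ranging from kidney grey to liver brightness, which I must separate from liver and spleen anatomically. The isocentre and collimator must fit the entire mass, since aiming at bright patches alone could underdose the rest. One injection can last at least six days, with the border eventually brightest, so I will inspect each day's scan before topping up.

Support for this is limited, so I will first check a few mice against ultrasound. In pilot animals I will also stain for γH2A.X one hour after 4 Gy. Tumour should be positive and spared kidney negative, though neighbouring duodenum often gets hit.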